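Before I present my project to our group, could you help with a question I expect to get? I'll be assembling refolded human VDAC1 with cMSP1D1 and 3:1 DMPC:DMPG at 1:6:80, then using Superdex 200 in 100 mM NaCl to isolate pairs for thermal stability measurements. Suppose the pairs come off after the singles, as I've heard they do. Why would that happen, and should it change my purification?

They do come off later under those conditions, but the cause is still an open question. The discs with two barrels are oval, and the scaffold contacts both barrels. One possibility is that the second barrel takes the place of lipid inside a belt of fixed length, leaving a more compact particle. Alternatively, dimers that already exist may be enclosed with too little lipid during assembly. Present the order as a fact and those two explanations as candidates.

Your purification is the same under either explanation. Collect narrow fractions and keep the two peaks apart. Count the barrels in an aliquot of each by cryo-EM, aiming for maps near 7 Å.

Don't substitute a comparison with smaller discs for that count. VDAC1 in cMSP1D1ΔH5 is mostly one copy per disc, although it elutes about where your pairs will, so matching the traces would give you the wrong answer.

For the stability measurements, pool the later cMSP1D1 peak as your pairs and use the earlier peak as the single-channel control.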